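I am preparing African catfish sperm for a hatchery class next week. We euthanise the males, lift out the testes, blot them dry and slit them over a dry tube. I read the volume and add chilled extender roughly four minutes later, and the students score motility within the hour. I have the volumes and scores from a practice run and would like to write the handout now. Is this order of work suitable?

Yes, keep that order. A short wait before dilution is harmful when stripping mixes urine into the milt, as it does in Senegalese sole, because urine appears to set the sperm swimming too soon. In that case you would collect directly into a syringe containing extender. Your milt comes straight from removed testes, so it never passes the urinary outlet.

Tell the students to collect into the dry tube, read the volume, add extender and keep it cold. They should keep water away until activation and score every sample after the same interval.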